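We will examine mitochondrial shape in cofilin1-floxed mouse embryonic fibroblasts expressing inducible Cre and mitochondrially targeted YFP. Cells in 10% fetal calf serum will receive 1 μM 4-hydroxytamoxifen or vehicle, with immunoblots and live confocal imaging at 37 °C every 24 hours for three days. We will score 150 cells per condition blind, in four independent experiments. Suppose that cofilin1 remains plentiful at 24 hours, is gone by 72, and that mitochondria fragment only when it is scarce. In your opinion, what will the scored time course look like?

A treated fibroblast meets 4-hydroxytamoxifen within minutes, and Cre enters its nucleus and excises the floxed sequence over the following hours to a day or so. The cell still holds its existing cofilin1, which declines through turnover and dilution at each division. It therefore experiences the drug long before it experiences any shortage of the protein.

Could the drug itself fragment the mitochondria? Tamoxifen compounds are lipophilic and can impair respiration and membrane potential, but substantial effects generally require several micromolar or more. At 1 μM in 10% serum, much of the drug is protein-bound, so the free concentration would probably need to be many times higher to matter. Direct mitochondrial stress should also appear within hours. The 24-hour sample tests this, because those cells have had a full day of exposure while retaining plentiful cofilin1. Slow toxicity is not strictly excluded by that comparison, but it is unlikely at this dose.

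The cell could also respond to the trip to the microscope, since cooling and intense illumination can alter mitochondrial shape. However, it is imaged alive at 37 °C, a shape score needs only brief exposure, and vehicle cells make the same trip. The gene deletion is permanent, so the depleted state persists throughout measurement.

The time course should therefore show a delayed rise in fragmentation that follows the loss of protein. Vehicle cells should remain mostly tubular, with a low, steady background of cells scored as fragmented. Treated cells should resemble them at 24 hours and be clearly more fragmented at 72 hours. The 48-hour value will probably be intermediate, as individual cells run short at different times, and its position will depend on how much cofilin1 remains on that day's immunoblot.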